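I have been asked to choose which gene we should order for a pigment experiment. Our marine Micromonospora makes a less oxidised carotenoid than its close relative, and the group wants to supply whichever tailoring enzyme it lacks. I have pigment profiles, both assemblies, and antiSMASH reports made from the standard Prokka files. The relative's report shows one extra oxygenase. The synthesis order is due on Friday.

I should rerun antiSMASH on both unannotated FASTA files, with `--genefinding-tool prodigal`, before choosing anything. The order depends on that oxygenase really being absent. Prokka's defaults remove any coding sequence overlapping a predicted RNA, including a shaky antisense tRNA, and antiSMASH does not call genes afresh on annotated records. We could be buying a gene our strain already has. If it appears in the new run, gene absence no longer explains the pigment. If it doesn't, I'll confirm with tblastn and check that the assembly spans its expected position.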